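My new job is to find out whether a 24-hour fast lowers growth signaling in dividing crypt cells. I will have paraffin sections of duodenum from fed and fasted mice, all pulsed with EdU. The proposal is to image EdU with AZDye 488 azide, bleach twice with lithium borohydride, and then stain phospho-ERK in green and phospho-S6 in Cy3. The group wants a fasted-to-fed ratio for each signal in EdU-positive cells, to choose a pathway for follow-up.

The phospho-ERK ratio only means something if the green light comes from phospho-ERK. In this tissue and preparation, EdU clicked with AZDye 488 is bright even after the second bleach, and I would be selecting exactly the cells that contain it.

Their nuclear reading would be antibody signal plus leftover EdU. Similar leftovers in both groups would pull the ratio toward one and could hide a real drop. If fasting lowers EdU incorporation per cell, I could instead see a drop with no change in ERK at all. Either error could send us after the wrong pathway.

Moving phospho-ERK to another color and leaving green to EdU is the simplest fix. To keep our green conjugate, I need to change the order. I will image both phosphoproteins first, treat with 1 mg/mL lithium borohydride for 15 minutes, and reimage to make sure green is blank. Then I will click EdU, which borohydride pretreatment still allows, and align the images.

I will select cells from the final EdU image and calculate both ratios from the images taken before the click.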